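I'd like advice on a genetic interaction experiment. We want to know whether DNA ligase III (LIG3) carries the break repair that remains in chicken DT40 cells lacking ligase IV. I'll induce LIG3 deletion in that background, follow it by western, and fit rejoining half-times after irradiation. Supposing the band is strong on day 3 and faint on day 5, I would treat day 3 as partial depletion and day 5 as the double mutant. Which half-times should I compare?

Your most informative half-time will come from the culture you were going to call partially depleted. After conditional deletion in chicken cells, extract ligation activity collapses by days 2 to 3, when the band has barely begun fading. Apoptosis starts around day 4, so fragmented DNA from dying cells could make day 5 look like a strong genetic interaction.

Classify cultures by plasmid end joining in whole-cell extracts, and track apoptosis alongside. Since labs report differing results, blot and assay the same extracts from days 0, 2 and 3. Dilute day 0 extract to give both readouts a scale, and add 5 ng purified LIG3β to a duplicate of 5 µg depleted extract. Expect activity loss that outruns the band and is reversed by the add-back.

An inactive extract does not prove that every cell is free of LIG3. Confirm your conclusion in nulls sustained by another mitochondrially targeted ligase, allowing for that ligase's possible contribution to repair.

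Once joining has collapsed, irradiate on days 3 to 3.5 and compare that half-time with the uninduced ligase IV mutant's.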